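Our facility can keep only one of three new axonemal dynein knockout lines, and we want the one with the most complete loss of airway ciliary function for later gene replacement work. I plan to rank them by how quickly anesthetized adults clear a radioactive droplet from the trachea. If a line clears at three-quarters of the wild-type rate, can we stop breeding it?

Those curves arise from tracer moved by cilia or by breathing, and breathing alone can sustain about 80% of normal clearance. You could discard a line whose cilia never move.

The effect differs among labs, so try wild-type and known immotile mice on your camera, both alive and euthanized. If breathing conceals the defect, or that comparison is unavailable, deliver tracer and image straight after euthanasia at 37°C. This preserves most ciliary transport and stops the rest, whereas subtracting a constant would undercount working cilia. Keep the line with the lowest five-minute clearance slope relative to euthanized wild type.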